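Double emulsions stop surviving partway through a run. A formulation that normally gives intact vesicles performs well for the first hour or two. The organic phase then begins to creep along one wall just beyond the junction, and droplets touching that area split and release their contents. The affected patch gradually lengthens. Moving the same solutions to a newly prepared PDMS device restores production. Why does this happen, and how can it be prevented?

The hydrophilic coating downstream of the junction is most likely wearing off. Once a small patch of hydrophobic PDMS is exposed, the organic phase wets it, and passing droplets catch and rupture. Each leaves more solvent and lipid behind, so the patch grows. Recovery with the same solutions in a new device points to the surface and largely clears your formulation.

The best fix is a better anchored coating. Assuming you use PVA, apply it at a consistent time within a few hours of plasma bonding, while the surface is still receptive. Flow filtered 2.5 to 5% PVA through the outer and downstream channels for about five minutes, keeping air pressure on the inner and organic inlets so those channels stay hydrophobic. Remove the liquid thoroughly by vacuum and bake at 120 °C for 15 minutes. Two or three rounds usually give better coverage.

Solvent contact during startup can also seed the damage. Start the outer aqueous stream first, stop it last, and avoid pauses that let the organic phase flood the outlet. Debris or unequal outer flows can likewise push droplets against one wall, so filter the solutions and clear bubbles from both side channels.

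To distinguish these, record the junction early in several runs. If the stream is off centre and the same wall always fails, inspect the master for a defect. If the patch starts at a visible speck, suspect debris. If a centred stream fails on either side after a similar time, coating lifetime is the limit.

Once creeping starts, change collection tubes immediately to protect the good fraction. Raising the outer flow may buy a few minutes, but recoating a fouled channel rarely lasts. For longer runs, try a PDADMAC/PSS multilayer, checking that charged lipids do not stick, or move to selectively treated glass, especially if your solvent swells PDMS. Often the cheapest solution is to coat several junctions per chip and switch about hourly.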